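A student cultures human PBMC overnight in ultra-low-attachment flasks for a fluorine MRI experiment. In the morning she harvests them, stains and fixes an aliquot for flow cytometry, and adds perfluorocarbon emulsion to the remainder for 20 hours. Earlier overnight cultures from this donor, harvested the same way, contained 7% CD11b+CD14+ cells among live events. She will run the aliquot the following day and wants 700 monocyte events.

Question 1: When should she plan on only 5–12% of the usual monocyte frequency?

Answer: That provisional allowance applies to PBMC measured after overnight perfluorocarbon labeling, which may make monocytes stick or hide their CD14.

Question 2: Does it apply to her aliquot?

Answer: It does not. She fixed those cells before adding emulsion, so the earlier cultures remain a suitable guide.

Question 3: How many live events should she acquire?

Answer: The ordinary calculation holds. She needs 700 / 0.07 = 10,000, plus her normal margin for variation between cultures.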